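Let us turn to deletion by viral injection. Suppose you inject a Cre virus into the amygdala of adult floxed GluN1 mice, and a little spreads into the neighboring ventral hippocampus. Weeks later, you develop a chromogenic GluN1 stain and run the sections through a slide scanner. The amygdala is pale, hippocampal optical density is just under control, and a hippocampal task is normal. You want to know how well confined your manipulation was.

The scanner gives you a precise measurement of precipitate, but precipitate does not track the number of expressing neurons linearly. Wherever Cre arrives, some cells may lose both gene copies while their neighbors go on staining darkly. Those neighbors may support the task as well. You could therefore overlook receptor loss in around half the population. We have little evidence on how much hides in any given preparation, which is why you count.

Cut slices from several injected mice and control-virus mice at the same interval after surgery. In the area of spread, hold neurons near −77 mV, leave out magnesium, block GABA receptors and supply 15 µM glycine. Make sure each cell has spontaneous events, then add 20 µM NBQX. Does it fall silent, having shown only fast events? Score it negative. Do slow events continue until you add 50 µM D-AP5? Score it positive, as practically all controls should be.

The share of negative cells, with a confidence interval that respects grouping by animal, tells you how much of that tissue you also knocked out.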